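A reaction that works in clean buffer can be suppressed by whatever arrives with the sample. Our sequencing users meet this with USER II, an enzyme mix that opens hairpin adapters on DNA. It cuts free adapter well, but cuts little product in a finished, heated ligation. Some unidentified leftover probably inhibits it, so they purify first.

Our veterinary users meet it in DNA extracted from cat faeces, where substances that survive extraction delay PCR and hide parasites. Washing the faeces with chloroform and methanol beforehand reduces the trouble. In both cases, the target is present but responds poorly.

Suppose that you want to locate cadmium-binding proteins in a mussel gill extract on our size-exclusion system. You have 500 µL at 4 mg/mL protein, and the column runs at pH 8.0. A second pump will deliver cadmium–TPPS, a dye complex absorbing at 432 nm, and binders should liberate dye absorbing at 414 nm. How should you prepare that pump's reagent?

The eluate corresponds to the ligation or faecal extract, and the colour change to the inhibited reaction. The likely interferent is protein, which can bind liberated TPPS and move its absorbance back toward 432 nm. Suspect that mussel proteins will do so too, leaving a flat trace where a binder elutes.

Cleanup won't transfer to this case, since removing protein removes your target. We recommend blocking the interaction with SDS. Combine 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES, pH 8.0, wait for the 432 nm band, and add SDS to 0.1%. Keep detergent out of the column buffer. Before your booking, mix extract with cadmium-free reagent at the intended flow ratio, and confirm that the diluted SDS still holds the peak at 414 nm.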